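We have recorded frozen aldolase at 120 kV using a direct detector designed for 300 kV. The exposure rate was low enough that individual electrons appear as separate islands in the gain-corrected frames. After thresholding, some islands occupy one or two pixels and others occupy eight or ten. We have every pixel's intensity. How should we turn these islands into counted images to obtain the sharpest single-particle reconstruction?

Suppose an electron deposits charge A at its entry point x, then charge B at x + d, plausibly after backscattering. Its centroid is

[Ax + B(x + d)]/(A + B) = x + Bd/(A + B).

In a compact island, d is small, so the sub-pixel centroid serves well. In an extended island, even weak charge acts over a long distance and shifts it. The intensity peak stays near x, which makes the brightest pixel the better single position.

That position remains uncertain, however. A point has equal Fourier power at every frequency, so a misplaced point supplies full-strength noise at fine scales. A footprint's transform falls off with frequency, damping that noise while retaining coarse signal.

One electron must total one count, so give its pixels weights I^p/ΣI^p, where I is intensity. The argument does not fix p, but p = 0 is the practical choice at 120 kV. Thus, islands with N ≥ 5 pixels receive 1/N per pixel, while smaller ones keep their centroids.

These settings rest on one detector model. Check them against plain centroids using half-map correlations with alignments held fixed.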